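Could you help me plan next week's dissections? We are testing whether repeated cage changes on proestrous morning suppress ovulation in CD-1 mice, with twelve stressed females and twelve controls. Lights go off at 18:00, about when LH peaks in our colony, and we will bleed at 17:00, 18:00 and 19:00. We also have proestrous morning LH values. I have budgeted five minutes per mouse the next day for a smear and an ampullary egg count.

Allow more time, because every empty ampulla needs a search of the remaining oviduct. A stressed female may ovulate early, show nothing in your three bleeds, and have eggs well down the tube by morning.

Dissect between 10:00 and 11:00, keeping each oviduct attached to its ovary and a short length of uterus. Verify that controls have distended ampullae holding eggs in cumulus.

Under the microscope, in buffered saline, puncture the distended ampullae and count. Where there is no swelling or no egg, work along the entire tube with fine needles. Note count, location and any tears.

Treat ampullary eggs as roughly on schedule and lower eggs as probably early. Two completely examined, empty tubes mean that you detected no ovulation by that hour, though it could have come later.

Define a surge independently as LH above your morning mean plus three standard deviations, and cross-tabulate it with those classes. Smears cannot decide this, since estradiol produces an estrous smear even without ovulation.

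Support for the early interpretation is still slim. If you find lower eggs, dissect another cohort sooner.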